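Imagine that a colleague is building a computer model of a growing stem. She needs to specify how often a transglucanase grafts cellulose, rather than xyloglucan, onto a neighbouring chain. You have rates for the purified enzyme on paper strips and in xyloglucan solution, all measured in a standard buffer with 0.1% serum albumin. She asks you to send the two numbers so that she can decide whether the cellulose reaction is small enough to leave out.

Titrate the albumin on both donors before you send her anything. Use 0, 0.1, 0.5, 1, 3, 5 and 10%, with a constant 20 µl of mix for every 20 mg of paper. Why? At 0.1%, much of your enzyme may be clinging to fibres with few chains in reach. Around 3% can raise the paper rate sharply and scarcely touch the soluble rate. She could be deleting a reaction because of your buffer.

The evidence for that explanation is narrow, so ask your own enzyme. For each dose, give it a humid night on paper without acceptor, followed by six hours of elution. Assay what comes off on xyloglucan, and express it as a fraction of a control treated alike but without paper. A fraction that grows with albumin supports adsorption.

Then send the rates from the start of the paper plateau, along with the albumin level, temperature and paper pretreatment. Tell her to explore a range of values, because cellulose's share in a real wall may be considerably smaller than in your optimised tube.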